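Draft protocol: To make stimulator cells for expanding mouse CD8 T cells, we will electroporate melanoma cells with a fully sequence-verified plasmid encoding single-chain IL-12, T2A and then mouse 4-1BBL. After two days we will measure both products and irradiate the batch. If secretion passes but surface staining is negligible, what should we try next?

Comments: A frameshift before the second gene would be most people's guess, but the verified sequence excludes it.

Notice instead that differently routed proteins are translated in succession. Sending the first for export may leave the ribosome badly placed to insert the second, although that explanation is unproven. Here the exported protein is IL-12, and its follower is a type II ligand that needs a cytosolic N-terminus. This arrangement nearly eliminates 4-1BBL display, so retuning the pulse would probably just waste batches. Moving the membrane protein to the front matters far more than keeping its C-terminus free of the T2A remnant.

1. Put full-length 4-1BBL straight after the Kozak sequence, retaining its anchor, adding no signal peptide and deleting its stop codon.
2. Follow with T2A and IL-12, with only the p40 signal peptide and a final stop.
3. At about 48 hours, stain intact cells and assay the supernatant, releasing only batches that show both products.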